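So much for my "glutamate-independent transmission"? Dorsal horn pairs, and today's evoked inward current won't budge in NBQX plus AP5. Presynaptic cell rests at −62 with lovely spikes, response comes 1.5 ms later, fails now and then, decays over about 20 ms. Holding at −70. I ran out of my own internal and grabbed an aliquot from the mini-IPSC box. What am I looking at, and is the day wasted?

You're most likely looking at an ordinary glycinergic or GABAergic IPSC. Mini-IPSC internals are usually high in chloride, which moves its reversal to around 0 mV and makes inhibition inward at −70. The latency, occasional failures and 20 ms decay all suit a monosynaptic inhibitory connection.

Check the aliquot's recipe, then keep NBQX and AP5 on and add 0.5 µM strychnine followed by 10 µM gabazine. Apply them in turn, because dorsal horn interneurons can release both transmitters, with glycine usually giving the faster component. Reversal won't help with this internal, since chloride and cation currents both reverse near zero. If anything survives both blockers, P2X and then nicotinic receptors are worth testing.

Those aliquots often contain caesium and QX-314. Your lovely spikes suggest it was KCl-based if it went into both pipettes, but confirm that before using the cells' intrinsic properties.

The day isn't wasted, as you probably have a good inhibitory pair. Label it with the internal and analyse it separately. It is glutamate-independent, but it gives no evidence of excitation. If your earlier responses were recorded with low chloride, they remain a separate question, so make fresh internal and repeat with both blockers. With chloride reversing near −70, holding at −45 will turn an IPSC outward while a cation current stays inward.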